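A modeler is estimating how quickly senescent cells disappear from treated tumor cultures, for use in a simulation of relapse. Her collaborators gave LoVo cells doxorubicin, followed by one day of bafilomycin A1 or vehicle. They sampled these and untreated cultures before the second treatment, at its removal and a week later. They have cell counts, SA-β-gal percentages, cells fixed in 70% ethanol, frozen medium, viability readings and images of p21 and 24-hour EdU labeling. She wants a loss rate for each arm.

Build the rates from counts of enlarged, arrested cells, supported by DNA content, and leave SA-β-gal out of the model's inputs.

**Question 1. Why would the existing percentages give the wrong rate?**

Bafilomycin disrupts lysosomes, where the enzyme behind the stain resides. Staining can be nearly absent a week after the drug is removed, although cells keep their senescent size and markers. The model would treat each unstained survivor as a cell lost and carry that false clearance into its relapse predictions. Adding other markers does not help while SA-β-gal remains compulsory.

**Question 2. How should she obtain the inputs?**

First, she should find the 95th percentiles of area and p21 in untreated cells. For each sample, the fraction exceeding both and lacking EdU, multiplied by the dish count, gives the arrested cell number, N.

Next, her collaborators should stain the fixed cells with propidium iodide and RNase and record at least 10,000 events on a logarithmic scale. They should reject doublets, preserve giant cells, align on the untreated 2C peak and hold the 2C, 4C, 8C and 16C gates constant. The share of intact singlets above 4C, multiplied by the dish count, gives polyploid cells per dish. She needs both share and number, since diploid regrowth changes the share even when no polyploid cell is lost.

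Finally, assuming exponential change, the net daily loss rate is ln(N at washout / N seven days later) / 7.

**Question 3. What must she check before trusting it?**

The interference is known chiefly from a single line and dose, so she should confirm that imaging broadly tracks SA-β-gal without bafilomycin. An isolated collapse of staining with bafilomycin then suggests an artifact. Secreted IL-8 and VEGF per cell offer corroboration, read alongside viability because IL-8 can also rise with death. Ploidy remains a proxy that overlooks arrest at 2C or 4C. Some polyploid cells also produce progeny, so she needs regrowth data before modeling arrest as irreversible.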